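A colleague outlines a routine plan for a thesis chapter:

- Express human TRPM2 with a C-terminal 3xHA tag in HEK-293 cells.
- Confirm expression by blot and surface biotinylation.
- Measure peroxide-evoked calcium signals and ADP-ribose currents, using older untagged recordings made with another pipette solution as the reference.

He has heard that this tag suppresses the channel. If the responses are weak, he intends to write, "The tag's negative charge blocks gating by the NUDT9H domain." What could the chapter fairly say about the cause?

That sentence would present a possible mechanism as a finding, and the older recordings would confuse a difference between constructs with a difference between solutions.

You can be firm that C-terminal 3xHA nearly abolishes the H2O2 response, mainly because of the two extra repeats, while the protein still reaches the surface at its expected size. The repeats probably disturb NUDT9H, which the human channel needs for gating, but whether charge, length or conformation is responsible is unknown. The tag is also the likely cause of the small ADP-ribose currents, a point your own matched recordings can settle.

Revise the plan as follows.

1. Add a construct with a stop codon immediately after the first HA copy. This is the most valuable change, since it tests the extra repeats and gives you a largely functional channel.
2. Transfect triple-HA, single-HA, untagged and mock cells in parallel.
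3. Keep the blot and biotinylation as evidence of expression and delivery only. If the single-HA band is faint, first try optimizing detection or loading more protein.
4. Compare Fura-2 responses to 10 mM H2O2. Expect very little from triple HA and substantial recovery with one copy. The untagged cells will show how complete that recovery is.
5. Record all the groups afresh with the same ADP-ribose and pipette calcium, for example 0.2 mM and 1 µM. Divide each current by cell capacitance and compare densities. Expect robust currents from the single-HA and untagged channels.

If the results agree, write: "The C-terminal 3xHA tag nearly abolishes the H2O2 response without preventing surface expression. The loss is mainly due to the two additional repeats, which probably disturb the NUDT9H domain." Report the matched currents separately, leave out the claim about charge, and use the validated single-HA channel for the rest of the thesis.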